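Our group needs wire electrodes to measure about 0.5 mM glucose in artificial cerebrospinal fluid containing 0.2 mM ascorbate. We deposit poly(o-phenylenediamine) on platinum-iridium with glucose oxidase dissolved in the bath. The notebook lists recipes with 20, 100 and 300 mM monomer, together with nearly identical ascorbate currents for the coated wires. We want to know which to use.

Start from 300 mM monomer, and accept less only after comparing glucose responses. Ascorbate current arises from leakage through the film, whereas glucose current requires trapped, active enzyme and follows J = Jmax/(1 + KM/[glucose]). Your fractional error is therefore Jascorbate × (1 + KM/0.5 mM)/Jmax, with ascorbate at 0.2 mM. Equal leakage fixes only the first factor. Dilute monomer can shrink Jmax tenfold or more despite offering more enzyme per monomer, so economize on enzyme instead, trying 1 mg/mL. Laboratories report differing trends, so measure this error on several wires per recipe and choose the smallest.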